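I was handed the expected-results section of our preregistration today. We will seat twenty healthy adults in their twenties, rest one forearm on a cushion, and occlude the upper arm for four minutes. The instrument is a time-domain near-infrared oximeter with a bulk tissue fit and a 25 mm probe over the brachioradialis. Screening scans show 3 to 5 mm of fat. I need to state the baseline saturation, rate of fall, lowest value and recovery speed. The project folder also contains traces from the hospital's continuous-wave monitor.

My first impulse is to take the hospital slope and increase it, since time-domain detection can reach deeper. That would be a mistake. Each instrument reports its own sampled volume through its own algorithm. Borrowing a continuous-wave rate, or deriving one from oxygen consumption, could put me about 2.5 times too high.

I need an anchor that matches our device, spacing and muscle. That means a baseline near 70% and an early fall of about 4 points per minute, with roughly half of people between 3 and 5.

Subtracting rate times duration from baseline gives 70 − 4 × 4 = 54%. I'll state that this assumes the early slope lasts all four minutes. With a continuous-wave rate of 11, I would have promised 26%. For recovery, I'll write about 1 point per second, then an overshoot. I'll also keep the timed release, since waiting for 40% would take more than seven minutes.

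Why might the devices differ? Our bulk fit blends muscle with less active skin and fat, while the hospital monitor makes assumptions about scattering. Neither explanation is established, and I can't claim that either device is closer to the truth.

My anchor is only thinly supported, so I want a few pilot sessions before we register. I'll mark the brachioradialis carefully, because palmaris longus can fall somewhat faster, and log the fat thickness there. I'll fit the first 60 seconds for desaturation and the interval from deflation to the baseline crossing for recovery. A vanished finger pulse will be my evidence of occlusion, however gentle the slope looks.

The hospital traces stay separate for now. To combine them, I would first need paired recordings, a plot of difference against mean over the entire test, and a check that the monitor hasn't clipped its troughs or peaks.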